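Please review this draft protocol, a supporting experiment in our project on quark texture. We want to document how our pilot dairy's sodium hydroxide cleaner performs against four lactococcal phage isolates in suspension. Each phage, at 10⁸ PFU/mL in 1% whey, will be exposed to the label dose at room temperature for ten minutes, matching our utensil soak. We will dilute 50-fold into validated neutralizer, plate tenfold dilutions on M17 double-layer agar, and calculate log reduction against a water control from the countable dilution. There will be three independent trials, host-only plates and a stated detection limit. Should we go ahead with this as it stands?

Your aim is to document how one cleaner performs under your soak conditions, so the first question is whether the assay can measure a useful reduction. Starting at 10⁸ PFU/mL, the 50-fold neutralization leaves 2 × 10⁶ PFU/mL in the control. Assuming you plate 0.1 mL, one plaque corresponds to 500 PFU/mL in the exposure mixture, giving a range of about five logs. That covers the customary four-log benchmark. Sodium hydroxide may well leave no plaques at all, but with your stated detection limit, that becomes a reduction greater than the measurable maximum, which still answers your question.

Carryover could exaggerate performance if alkali kept acting after ten minutes or damaged the lawn. A 50-fold dilution into validated neutralizer deals with that, and M17 is itself well buffered. Whey could protect the phages or consume some alkali, but you have included it deliberately as a realistic soil, so any such effect belongs in the result. Losses from handling or standing at room temperature are accounted for by the water control.

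The isolates may also plaque with different efficiencies, and many lactococcal phages need the usual calcium supplement. However, each is compared with its own control on the same medium, so a constant difference in efficiency cancels, and poor plaquing would be obvious in the control titre. Host-only plates cover contamination and lawn quality, while three independent trials are reasonable for a supporting experiment.

Finally, phages dried onto utensils can be harder to inactivate than suspended ones. That would matter for a claim about surface disinfection, but you have explicitly limited yours to suspension, at the dose, time and temperature you actually use.

I see no remaining risk likely to make that result misleading, so go ahead with the protocol as it stands.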